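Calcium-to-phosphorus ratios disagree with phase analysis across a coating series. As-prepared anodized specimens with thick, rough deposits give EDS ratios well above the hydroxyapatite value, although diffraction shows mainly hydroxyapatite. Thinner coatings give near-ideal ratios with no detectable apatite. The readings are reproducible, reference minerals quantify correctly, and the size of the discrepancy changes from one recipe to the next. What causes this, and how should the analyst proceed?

The likeliest cause is measuring rough, layered coatings face-on, which can inflate Ca/P enough to misrank recipes, so compare polished cross-sections instead. EDS corrections assume a flat, dense, uniform solid. Rough deposits may absorb extra phosphorus X-rays, raising Ca/P reproducibly by an amount that changes with each recipe's morphology. Polished reference minerals cannot reveal this error.

Two other effects may contribute:

- Thick deposits may contain calcium-rich material, such as carbonate, calcium titanate on titanium, or an amorphous phase that diffraction misses. The excess calcium would then be real.
- In thin coatings, the beam also samples the anodic oxide, which incorporates calcium and phosphorus from the electrolyte. A ratio near 1.67 can therefore occur without any apatite.

The analyst should start with the most discrepant specimen and one thin coating, then section every recipe before rejecting any:

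- Measure the same rough feature before and after rotating the stage 180 degrees. A changed ratio is the quickest evidence of a geometric effect.
- Before cutting, run grazing-incidence diffraction at around 1 degree on the thin coating to catch missed apatite, and Raman spectroscopy on both. Apatite gives a sharp band near 960 cm⁻¹, amorphous calcium phosphate a broad one near 950, and calcite one near 1086.
- Embed, section, polish and carbon coat both specimens, avoiding gold and platinum, which overlap phosphorus. Confirm the outer edge survived, then run at least three line scans from metal to resin at 12 kV, with an apatite standard.
- For each scan, divide mean calcium by mean phosphorus atomic percent over the outermost 2 microns, excluding resin, voids and the inner oxide. For coatings around a micron thick, use 0.5 micron and expect mixed signals.

If sectioning brings the ratio down to about 1.67, roughness may have been responsible, but wet polishing can also remove soluble calcium salts. If it stays high, map the section for calcium-rich regions and check by infrared spectroscopy for carbonate replacing phosphate. The fallback is to dissolve the deposit in dilute nitric acid for ICP-OES, bearing in mind that the oxide may leach too.

A single correction factor will not work across recipes. The absolute accuracy of section ratios is uncertain, so report their mean and spread alongside the semiquantitative as-prepared ratios. Check the ranking against diffraction and spectroscopy, on which phase identification should rest.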